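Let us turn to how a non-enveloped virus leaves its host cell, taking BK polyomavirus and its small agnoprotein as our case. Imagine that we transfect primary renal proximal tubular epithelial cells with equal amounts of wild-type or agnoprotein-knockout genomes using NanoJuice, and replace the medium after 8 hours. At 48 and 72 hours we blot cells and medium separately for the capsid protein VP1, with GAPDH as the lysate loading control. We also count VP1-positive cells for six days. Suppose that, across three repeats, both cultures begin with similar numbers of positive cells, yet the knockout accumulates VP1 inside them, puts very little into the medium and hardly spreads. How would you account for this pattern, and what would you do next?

Your timing is a useful place to start. A BK cycle in these cells takes roughly two to three days, so the blots mainly sample the first round of production, while six days allows one or two further rounds. VP1 in the medium must have been made by the cells, since you supplied only DNA.

I did consider whether transfection itself could create the difference, because the reagent and incoming DNA can stress cells and make them leak. But both cultures receive the same dose for the same 8 hours and start with similar numbers of positive cells. The damage would have to differ greatly between nearly identical genomes in all three repeats, and then also explain spread days later. That is unlikely. Poor delivery or expression would also lower intracellular VP1, whereas yours accumulates.

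The more useful question is what is being retained. Each particle contains 360 VP1 molecules, but a blot detects free pentamers and empty shells just as well as virions. A packaging defect could therefore contribute. It would have to block export of most VP1 as well as infectivity to explain both observations, so a release defect is the simpler account, though your measurements do not yet locate the block.

I would read this as agnoprotein being needed for efficient release, with retained progeny explaining the poor spread. Next, measure DNase-resistant genomes and infectious titres in both medium and freeze-thawed cells at 48 and 72 hours. Plenty of infectious virus inside knockout cells, with little outside, would confirm an egress defect, while little in either would point to assembly or infectivity. Restore agnoprotein in trans to confirm the cause, and use electron microscopy and nuclear fractionation to see where particles stall. Measuring LDH in the medium alongside would show whether wild-type release precedes cell lysis.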